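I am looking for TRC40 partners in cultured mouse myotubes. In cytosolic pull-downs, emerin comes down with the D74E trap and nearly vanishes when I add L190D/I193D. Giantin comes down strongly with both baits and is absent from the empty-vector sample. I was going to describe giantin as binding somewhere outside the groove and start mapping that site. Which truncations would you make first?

Aspartates can alter the groove's preferences without disabling it, so postpone the truncations. Golgins with a central transmembrane histidine, including human giantin, stay bound while ordinary clients drop. Check the mouse segment for that residue, then run D74E/L190K/I193K beside your existing baits. Divide giantin signal by bait signal and compare each with D74E. Loss with lysines suggests charge-sensitive groove binding, whereas retention with both mutants would justify exploring another binding mode. The electrostatic explanation is unproven and comes from human cells, so also test giantin with its histidine replaced.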